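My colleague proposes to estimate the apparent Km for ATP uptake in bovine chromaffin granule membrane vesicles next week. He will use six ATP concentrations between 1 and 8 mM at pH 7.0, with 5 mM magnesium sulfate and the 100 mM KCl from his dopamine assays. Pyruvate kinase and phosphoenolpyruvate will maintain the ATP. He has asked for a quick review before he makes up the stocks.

The KCl is the first thing to change. Although 100 mM suits dopamine, ATP uptake under these conditions is nearly gone above about 50 mM. Nobody knows why, but lost membrane potential is not the explanation, as most of that signal survives.

Simply choosing one lower concentration would leave a second problem. The chloride optimum travels upward with ATP, so his fitted Km would blend that movement with substrate dependence. He should pair 1 mM ATP with about 5 mM KCl and increase chloride roughly linearly to about 20 mM at 8 mM ATP, making up the salt difference with potassium acetate.

Two other ingredients would suppress his signal. Just 20 µM or so of phosphoenolpyruvate halves uptake, so he needs 0.5 mM creatine phosphate and 10 units of creatine kinase per 0.5 ml instead. Sulfate halves it at around 3 mM, so the magnesium should be the acetate salt. Phosphate buffer is similarly inhibitory.

He should proceed with these substitutions and list the chloride used beside each ATP concentration.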